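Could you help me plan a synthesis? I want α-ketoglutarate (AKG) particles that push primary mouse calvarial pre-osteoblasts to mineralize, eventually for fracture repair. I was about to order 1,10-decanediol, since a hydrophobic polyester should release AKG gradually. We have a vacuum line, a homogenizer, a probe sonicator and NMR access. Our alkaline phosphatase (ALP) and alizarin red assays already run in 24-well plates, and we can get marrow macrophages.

Order 1,8-octanediol instead. Your cells will engulf the particles and get one diol for each AKG, so tolerating the diol matters more than gradual release. Expect decanediol particles to suppress ALP and boost inflammatory cytokines in stimulated macrophages. Octanediol particles increase ALP and mineral with little cytokine change.

1. Melt equal masses of AKG and octanediol, which is equimolar. Stir under vacuum at 120 °C for 36 hours with no catalyst, aiming for about 11–12 kDa.
2. For greater activity, make a second batch including 6 kDa polyethylene glycol (PEG) at the same mass as AKG. Quantify incorporation from the proton NMR peak near 3.65 ppm, aiming for about 13% by weight. Excess PEG makes the polymer water-soluble. Adding PEG to decanediol polymer only softens its suppression.
3. Precipitate the plain polymer from dichloromethane into methanol, and the copolymer from methanol into water.
4. Dissolve 50 mg in 1 mL of dichloromethane and emulsify into 10 mL of 2% polyvinyl alcohol. Homogenizing gives roughly 1 µm particles. Probe-sonicating for two minutes gives more potent ones about a tenth that size. Remove the solvent and wash.
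5. Titrate the sizes separately, around 60 µg per well for large particles and 20–30 µg for small.
6. Test free diol alongside. Dividing the plain polymer dose in µg/mL by 256 gives the maximum octanediol concentration in mM. Tolerance at that level does not clear the particles, possibly because uptake concentrates exposure.
7. Require ALP and mineralization above untreated, diol-only and size-matched PLGA wells.
8. Measure macrophage cytokines with and without lipopolysaccharide, but do not expect an anti-inflammatory effect.

This advice rests on limited culture work with two diols, so let your own cells confirm it. Measure AKG release too, since faster release from smaller or PEG-containing particles is only inferred. For repair, plan to add BMP2 or transplanted cells, as benefit from particles alone is unestablished.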